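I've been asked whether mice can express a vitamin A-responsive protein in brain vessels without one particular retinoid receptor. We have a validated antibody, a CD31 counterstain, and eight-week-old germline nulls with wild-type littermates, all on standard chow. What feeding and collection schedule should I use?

These animals have had the inducer all their lives, and a response can survive long after the conditions that produced it. That spoils inducible RARγ knockouts: chow induces Stra6 before deletion, and the lingering signal resembles independence, unless the vitamin is withheld until the receptor has gone.

For that to happen, though, the tissue must once have had a working receptor. My nulls have lacked the gene since conception, so their brain vessels never did. Any protein there was made without it.

I'll leave everyone on chow, confirm genotypes, and collect at eight weeks. Then I'll stain both groups together and compare the percentage of CD31-positive vessel length that carries the protein.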